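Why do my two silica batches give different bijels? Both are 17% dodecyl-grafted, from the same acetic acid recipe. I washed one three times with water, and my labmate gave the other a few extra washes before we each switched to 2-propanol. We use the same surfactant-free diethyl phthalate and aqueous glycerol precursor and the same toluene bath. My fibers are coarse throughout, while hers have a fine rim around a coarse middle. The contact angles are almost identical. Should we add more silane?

Keep the silane where it is, since going toward 20% can itself coarsen the structure. Your batches probably left water at different pH values, both too low. Three washes leave roughly pH 3, and extra washing raises that only slowly. Mildly acidic preparations tend to give steep gradients like your labmate's.

Next time, put an electrode in the washed aqueous dispersion and drip in 0.1 M NaOH until it settles at 7, a good starting point for 17%. Prepare a pH 8 portion and an untreated one too. Don't overshoot, as silica dissolves past 10. Pellet each portion and resuspend it in 2-propanol twice, to 30–40 wt%, then cast normally and compare the cores.

The effect on charge survives the solvent swap, and you can expect pores around ten times smaller than with acidic particles. Matching contact angles tell you little because they are insensitive to this. Look instead for slightly more negative electrophoretic mobility.

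Adsorption barriers would suggest that added charge makes things worse. The reason for the improvement is still uncertain, which is why that untreated portion is worth casting.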